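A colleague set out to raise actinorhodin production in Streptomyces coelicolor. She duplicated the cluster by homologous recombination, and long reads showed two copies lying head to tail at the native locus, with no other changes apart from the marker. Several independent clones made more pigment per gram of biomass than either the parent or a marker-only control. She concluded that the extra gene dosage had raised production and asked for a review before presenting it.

A hasty review would send her off to build a relocation strain, costing months to exclude something her design gives little reason to suspect.

That control matters when the added cluster goes to a distant place, such as the ΦC31 site. Copy number and chromosomal context then change together, and a single moved copy may equal the two-copy strain or offer no improvement. Results are mixed across labs, so anyone using that design should check their own strain by deleting the native cluster and comparing one copy at the integration site with the two-copy strain.

Her copies, however, lie head to tail at the native locus. The cluster has stayed in its usual region, so the confound largely disappears. The ordinary requirements are also met. Sequencing establishes the copy number, the control accounts for the marker, and independent clones show that the gain is not confined to one lucky isolate.

Her conclusion stands. She should plot every clone beside the controls, include the map of the locus, and present the increase as an effect of dosage.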